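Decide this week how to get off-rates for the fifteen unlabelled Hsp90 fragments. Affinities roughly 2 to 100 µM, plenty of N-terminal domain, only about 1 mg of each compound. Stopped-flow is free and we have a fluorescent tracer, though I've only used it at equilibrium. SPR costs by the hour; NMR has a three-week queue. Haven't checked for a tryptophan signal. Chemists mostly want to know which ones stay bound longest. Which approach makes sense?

Use stopped-flow tracer competition. These fragments probably dissociate within milliseconds to seconds, often too fast for SPR.

- Measure the tracer's on- and off-rates first. Spend an hour checking tryptophan too, since a signal would allow direct measurements.
- Preincubate about 0.5 µM protein with fragment at three to five times Kd, then mix with increasing excesses of tracer at matched DMSO. The displacement rate plateaus at koff. A milligram is ample.
- Without a plateau, mix protein into tracer plus several fragment concentrations and fit globally. Report unresolved off-rates as lower limits.

Pilot your tightest and weakest fragments. If the tracer binds too slowly, buy SPR time for the tightest few, and book NMR relaxation dispersion now as a fallback for the fastest.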